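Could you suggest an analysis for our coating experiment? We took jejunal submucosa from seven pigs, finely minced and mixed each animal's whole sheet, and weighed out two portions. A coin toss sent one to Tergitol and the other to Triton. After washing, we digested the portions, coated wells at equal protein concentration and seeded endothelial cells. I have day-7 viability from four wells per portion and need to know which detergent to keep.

Use an ordinary analysis paired by pig. Tissue position matters when intact lengthwise strips deliver smooth submucosa to one detergent and wrinkled submucosa to the other. You mixed each sheet before dividing it, so both detergents received the same blend.

Average each portion's four wells and calculate Tergitol minus Triton for every pig. Report the mean difference with its 95% interval, mean ± 2.447 × SD/√7, using the standard deviation of the seven differences. If the interval excludes zero, its sign tells you which detergent gives better viability on these coatings.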